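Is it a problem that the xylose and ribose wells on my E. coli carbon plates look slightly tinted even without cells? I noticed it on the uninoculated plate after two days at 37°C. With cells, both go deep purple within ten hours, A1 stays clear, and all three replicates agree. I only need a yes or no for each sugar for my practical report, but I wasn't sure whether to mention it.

No, it isn't a problem, and you can score both sugars as yes. Pentoses such as xylose and ribose can slowly reduce the tetrazolium dye on their own, so a slight tint after two days without cells is a familiar effect. Deep purple within ten hours, with a clear A1 and three matching replicates, is well beyond that background.

It's worth one sentence in your report, such as: "Uninoculated xylose and ribose wells showed faint color after 48 hours, consistent with abiotic dye reduction, but inoculated wells were deep purple within 10 hours in all three replicates and were scored positive."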